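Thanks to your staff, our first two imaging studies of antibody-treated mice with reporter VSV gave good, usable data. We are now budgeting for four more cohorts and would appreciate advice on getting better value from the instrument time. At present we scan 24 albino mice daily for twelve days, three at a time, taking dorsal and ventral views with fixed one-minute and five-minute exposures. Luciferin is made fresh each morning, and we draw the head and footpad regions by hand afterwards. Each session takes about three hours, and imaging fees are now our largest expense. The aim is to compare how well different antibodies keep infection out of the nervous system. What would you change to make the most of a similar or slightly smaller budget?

I'd cut daily scanning first, then time per session.

1. Reanalyse your existing cohorts using only five or six days, concentrated around nervous system entry and peak signal. If the antibody ranking holds, adopt that schedule, keeping daily weights and clinical scores.
2. Move some saved scans past day twelve, since antibody can merely delay brain invasion. This varies between models, so check for VSV in your next cohort: scan survivors twice weekly through week four, watching for persistent footpad or new head signal, then monitor health to three months.
3. Replace paired exposures with auto-exposure and compare calibrated flux, reserving five minutes for faint head signals.
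4. Drop the ventral view unless it changed your conclusions, since dorsal captures brain and spinal cord.
5. Image five mice at once with dividers, if the manifold allows, injecting the next group during scanning while keeping the luciferin delay constant.

Sessions should fall to about an hour. Frozen luciferin aliquots and saved region templates will also improve consistency. Spend some savings on endpoint tissue titres and RT-qPCR, since imaging misses low-level infection.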